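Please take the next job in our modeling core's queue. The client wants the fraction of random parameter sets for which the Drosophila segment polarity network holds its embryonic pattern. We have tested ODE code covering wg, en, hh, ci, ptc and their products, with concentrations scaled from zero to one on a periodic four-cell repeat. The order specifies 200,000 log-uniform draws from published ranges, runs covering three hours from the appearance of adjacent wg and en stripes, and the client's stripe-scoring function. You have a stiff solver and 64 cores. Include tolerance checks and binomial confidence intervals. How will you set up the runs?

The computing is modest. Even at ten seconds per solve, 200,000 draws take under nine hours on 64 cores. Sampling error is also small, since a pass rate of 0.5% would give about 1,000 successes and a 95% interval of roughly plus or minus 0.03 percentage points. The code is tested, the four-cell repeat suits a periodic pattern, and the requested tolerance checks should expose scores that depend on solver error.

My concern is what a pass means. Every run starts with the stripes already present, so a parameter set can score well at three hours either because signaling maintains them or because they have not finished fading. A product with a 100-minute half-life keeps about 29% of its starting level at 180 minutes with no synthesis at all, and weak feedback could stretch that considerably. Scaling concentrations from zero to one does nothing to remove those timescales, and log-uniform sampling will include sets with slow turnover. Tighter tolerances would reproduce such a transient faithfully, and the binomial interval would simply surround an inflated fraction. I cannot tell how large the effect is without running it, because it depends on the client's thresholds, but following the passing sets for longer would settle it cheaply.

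I should equally ask what a failure means. Could a set that can hold the pattern lose it because of how I started it? The order specifies only wg and en, but ci and ptc are already active in the embryo by then. If their products must build up from nothing, Wg gets a head start on the cleaved Ci that represses en, and cells may settle into the wrong fate. Following only the passes would never reveal that.

Each draw implies its own resting background, so I will calculate steady levels of ci, ptc and their proteins for each one, without En or Hh, and assign them outside the en stripe. Then I will set the two stripes to one, leave the rest at zero and score all 200,000 sets at three hours. Repeating those draws with an empty background will measure how much the start matters, and continuing the passes will expose slow collapse. The client will receive the fractions with Wilson intervals and the requested tolerance checks.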